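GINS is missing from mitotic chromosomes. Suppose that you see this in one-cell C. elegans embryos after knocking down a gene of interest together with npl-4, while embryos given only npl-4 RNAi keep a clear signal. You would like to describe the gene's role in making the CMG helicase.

Either assembly or activation could have failed. Removing the activator SLD-2 can give this appearance, with fragile inactive helicases and a shortage of finished ones both plausible explanations.

Image GINS and histone continuously from meiosis II to mitosis. If GINS comes and goes, try reading it early, before the chromosomes decompact. Its persistence during a prolonged condensed phase argues for defective activation, which you should corroborate through CDC-45 binding and diminished early EdU labelling. Withhold the label "assembly factor" while mitotic absence is your only evidence.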